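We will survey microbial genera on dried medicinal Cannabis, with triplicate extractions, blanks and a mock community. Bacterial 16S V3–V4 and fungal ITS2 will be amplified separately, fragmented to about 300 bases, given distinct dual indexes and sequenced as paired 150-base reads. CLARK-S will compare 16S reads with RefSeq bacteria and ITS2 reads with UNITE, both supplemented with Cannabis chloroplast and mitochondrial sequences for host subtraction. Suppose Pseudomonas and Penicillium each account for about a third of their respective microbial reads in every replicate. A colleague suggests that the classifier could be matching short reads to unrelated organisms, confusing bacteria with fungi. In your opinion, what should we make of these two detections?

For the classifier to confuse bacteria with fungi, reads from one kingdom would have to be compared with references from the other and match them. This design leaves little opportunity for either. The markers are amplified separately, carry distinct dual indexes and are searched against separate databases. Even a read assigned to the wrong library would usually go unclassified, because bacterial 16S and fungal ITS2 are not homologous. Index misassignment also typically affects well under one percent of reads, far short of a third in every replicate.

Reads of 150 bases can blur closely related species, but generally carry enough information to recognise these genera. The mock community and blanks already provide checks on classification and background.

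With those controls behaving normally, both detections should be accepted: Pseudomonas and Penicillium DNA are present on the flower, each as a major component of its own marker's profile. The fractions describe shares of bacterial and fungal reads respectively, rather than equal cell numbers or viable counts.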